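An output often reaches its maximum long before the activity behind it does, so a large loss can register as little or none. Bacterial sensor kinases illustrate this. Mutants with only weak enzyme activity can still control a reporter gene normally, and their defects emerge when phosphorylation rates are measured with purified protein.

The constantly active receptor US28 behaves comparably. Cells retain substantial signalling even when the receptor becomes too scarce to detect on a blot, probably because a small amount nearly saturates the machinery downstream. Depleting it therefore understates its importance.

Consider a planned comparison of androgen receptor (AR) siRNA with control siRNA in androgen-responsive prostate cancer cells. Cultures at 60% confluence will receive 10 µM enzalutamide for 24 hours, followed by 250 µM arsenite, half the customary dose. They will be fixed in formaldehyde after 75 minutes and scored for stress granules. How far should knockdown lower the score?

The design infers an upstream contribution from a single, strongly driven endpoint. Such endpoints respond poorly to the removal of anything that merely helps. AR corresponds to the weakened kinase or depleted receptor, and granule formation to the response that persists. Halving the customary dose still leaves a severe stress, which probably overrides AR. The score will hardly move, inviting the false conclusion that AR is irrelevant.

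The remedy differs from the kinase's, because it keeps the cellular readout and changes the challenge. Enzalutamide lowers the threshold for assembly, allowing granules at about 20 µM arsenite, which alone yields none. Calibrate in control cells with 0, 10, 20, 50 and 100 µM, and select the lowest dose that is clearly positive with enzalutamide and at background without it. AR's effect disappears above 100 µM. Even at the right dose, knockdown cells catch up by about 75 minutes, so add fixations at 30 and 60 minutes, when their delay is visible.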